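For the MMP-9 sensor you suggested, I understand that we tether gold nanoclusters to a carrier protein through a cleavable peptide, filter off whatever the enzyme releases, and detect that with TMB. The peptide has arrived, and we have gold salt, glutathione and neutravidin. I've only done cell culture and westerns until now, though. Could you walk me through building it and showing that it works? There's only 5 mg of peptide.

I'd grow the clusters, add the peptide, then attach them to neutravidin. First check that your peptide has biotin and a free cysteine on opposite sides of the cleavage site.

1. Practice without peptide. Mix 736 µL water, 100 µL of 20 mM gold chloride and 150 µL of 20 mM glutathione. Add 14 µL of 1 M NaOH and check that the pH is about 10, since clusters grown without base are much weaker catalysts. Heat at 70 °C with shaking for 24 hours.
2. Wash on a 3 kDa spin filter. Confirm activity at 652 nm with 0.5 mM TMB and 0.5 M peroxide in pH 4 acetate, as the readout needs acid.
3. Repeat step 1 at half scale, then add peptide to 0.5 mM (0.5 mg if it's 2 kDa) and heat for another 12 hours. Keep the rest dry and frozen.
4. Remove free peptide by washing into PBS on a 10 kDa filter, then mix with 1 mg neutravidin in PBS for an hour.
5. Wash on a 50 kDa filter until the filtrate is TMB negative.
6. Incubate portions with 0 to 50 nM active MMP-9 at 37 °C for 3 hours and overnight, in pH 7.5 Tris saline with 10 mM calcium chloride. Proenzyme needs APMA activation first.
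7. Filter again and assay the filtrate.

Success is a dose-dependent signal that marimastat blocks. If nothing appears, check that unbound clusters cross the filter. If they do, suspect a crowded cleavage site, which calls for a longer spacer.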